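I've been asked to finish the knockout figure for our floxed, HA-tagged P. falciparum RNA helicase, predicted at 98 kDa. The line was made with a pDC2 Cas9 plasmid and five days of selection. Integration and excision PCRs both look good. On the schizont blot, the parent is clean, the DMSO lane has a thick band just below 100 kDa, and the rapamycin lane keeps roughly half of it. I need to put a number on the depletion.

Writing "50% depleted" could misreport a complete knockout. Cas9 from these plasmids often carries 3xHA and can stay expressed after selection. It runs near 168 kDa and can leave a presumed fragment near 95 kDa, which would merge with our helicase and survive rapamycin. The parent never received Cas9, so its clean lane cannot settle this.

I'll read the plasmid map first. If Cas9 is HA-tagged, the essential addition is a line edited elsewhere that expresses the same Cas9 and nothing else with HA. It must show the 168 kDa band, or a blank at 95 kDa means nothing.

I'll load matched schizonts from that line, the parent and both treatments, run the gel far enough to split a doublet, and image it uncropped. The helicase should be absent from both controls and vanish on excision. A rapamycin-insensitive band shared with the Cas9 line stays out of my calculation.

The fragment's identity rests on thin evidence, so I'll add anti-Cas9 and plasmid PCR, knowing the antibody might miss a fragment. If the doublet won't separate, I need a verified Cas9-free clone before quoting a number.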